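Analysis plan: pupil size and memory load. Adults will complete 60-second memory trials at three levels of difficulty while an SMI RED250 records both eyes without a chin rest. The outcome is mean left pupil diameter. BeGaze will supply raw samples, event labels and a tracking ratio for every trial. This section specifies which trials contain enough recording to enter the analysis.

We will judge inclusion from the left eye's raw samples. Before interpolation, coverage will be calculated as the number of samples with a positive diameter and no blink label, divided by the sampling rate and then by 60 seconds. Trials with a blink over 5,000 ms or low coverage will be excluded, with final cutoffs set from our distributions.

The tracking ratio will serve only as a first screen. SMI does not count blinks as lost and apparently sets no limit on their length, so long dropouts can pass as blinks. Even 98% can conceal the loss of over a third of one eye's data.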